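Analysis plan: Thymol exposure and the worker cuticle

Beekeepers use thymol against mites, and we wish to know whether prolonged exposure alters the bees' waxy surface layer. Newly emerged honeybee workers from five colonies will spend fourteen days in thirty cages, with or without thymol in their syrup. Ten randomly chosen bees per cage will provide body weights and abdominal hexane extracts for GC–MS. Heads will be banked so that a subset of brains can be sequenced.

A quick comparison of group means could blame thymol for altered waxes and weight loss when exposed cages merely contained more fast-maturing bees. Same-aged workers become nurse-like or forager-like by day 8, even without light. These states differ in hydrocarbons and weight, and can differ in about ten times as many brain genes as microbiota treatments do.

We will therefore assign states before selecting any heads. Hydrocarbon peak areas will be divided by their sum and clustered (Euclidean distance, Ward's criterion) together with profiles from source-hive nurses and pollen foragers. We will inspect separation by Bray–Curtis ordination. Because thymol might itself alter hydrocarbons, labels must also agree with blind hypopharyngeal gland scores and body and gut weights, all lower on average in forager-like bees.

Outcomes will be modeled as thymol + state + batch, with random effects for cage within colony, and also without state to show how much adjustment matters. A binomial mixed model will test whether thymol changes state. If it does, adjustment removes some real effect, and heads will be drawn randomly. Otherwise, they will be matched for state.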